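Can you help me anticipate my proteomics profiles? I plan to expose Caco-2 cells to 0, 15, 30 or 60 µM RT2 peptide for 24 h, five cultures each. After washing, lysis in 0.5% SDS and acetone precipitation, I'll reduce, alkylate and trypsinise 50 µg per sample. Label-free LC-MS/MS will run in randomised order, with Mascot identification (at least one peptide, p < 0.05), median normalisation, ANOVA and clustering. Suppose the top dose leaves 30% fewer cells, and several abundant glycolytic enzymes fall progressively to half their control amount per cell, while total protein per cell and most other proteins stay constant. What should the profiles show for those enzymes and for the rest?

The obvious difference between the top dose and the control is cell number, so I check whether that really cancels. Each digest starts from 50 µg, and total protein per cell is constant, so each represents the same number of cells. Having 30% fewer cells reduces the harvest but does not lower the measured profiles.

Next I wonder whether losing abundant enzymes would make everything else appear to rise. If they made up roughly 10% of the protein and halved without replacement, equal loading would inflate the rest by only about 5%. Here even that is excluded by the constant total, which implies small compensating gains somewhere. Median normalisation would mislead if a large share of proteins moved together, but several enzymes will barely shift a median set by an unchanged majority.

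I also consider the one-peptide threshold, which could admit some wrong or noisy identifications. Abundant glycolytic enzymes should yield multiple peptides and remain well above detection after halving, so their pattern should be secure.

I therefore expect those enzymes to cluster together, declining with dose to about 0.5 times control at 60 µM, or a log2 change near −1. Most other proteins should stay flat around a ratio of 1, so the profiles should reflect the changes per cell.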